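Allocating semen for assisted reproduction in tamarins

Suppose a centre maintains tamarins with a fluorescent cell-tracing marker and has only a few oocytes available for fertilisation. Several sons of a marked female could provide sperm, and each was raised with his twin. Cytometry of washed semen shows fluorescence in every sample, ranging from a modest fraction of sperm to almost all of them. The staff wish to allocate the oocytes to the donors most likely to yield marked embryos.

The first task is to establish which donors carry the marker at all. Tamarin twins, like marmoset twins, exchange blood stem cells in the womb. A non-carrier can therefore have his twin's transgene in both blood and skin biopsies. In marmosets, such a male can even show fluorescence in about a third of carefully gated sperm while his sperm DNA tests negative. This rests on very little evidence, and whether tamarins do the same must be checked by comparing fluorescence with PCR.

Establish fibroblasts from each donor's skin, put them through a freeze and thaw, and grow them for five more days or longer to deplete blood-derived cells. Confirm that the same treatment removes the Y-linked gene SRY from cultures of females with twin brothers. Then amplify the transgene and a host gene from fibroblasts and sperm, beside known positive and negative DNA.

Give the oocytes to males positive in both materials, and expect no marked embryos from males negative in both. Repeat ambiguous tests on purified sperm. Even among confirmed carriers, the fluorescent percentage should not determine priority, since developing sperm share protein.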